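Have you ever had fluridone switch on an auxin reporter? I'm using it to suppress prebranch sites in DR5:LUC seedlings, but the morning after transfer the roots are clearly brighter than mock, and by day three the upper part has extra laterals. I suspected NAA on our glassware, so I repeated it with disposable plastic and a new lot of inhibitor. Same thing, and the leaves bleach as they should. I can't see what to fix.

I have no bench experience of my own, but this looks like a real response to fluridone, and your repeat makes contamination unlikely. Transfer to fluridone can raise root auxin within the first day, which would explain both the brighter DR5 and the extra laterals on the older root. Root grown after transfer makes fewer laterals, so your suppression may be working lower down. The rise is temporary, and the tip signal can fall below mock by about day six, though check the timing on your plates.

A less likely possibility is that falling ABA releases a brake on outgrowth, in which case adding back 100 to 300 nM ABA should narrow the difference from similarly supplemented mock plants. Some brightness could also come from the assay, because luciferase output depends on luciferin uptake, ATP and oxygen, although that wouldn't explain the laterals.

The quickest check is to mark each tip at transfer and image at 0, 24, 48 and 72 hours, using about 15 seedlings per treatment. Count persistent spots and laterals above and below the mark separately, since the two effects can cancel in a total, and record new root length. If the extra laterals arise from spots present at time zero, you are seeing outgrowth of existing sites. Fewer spots below the mark would mean your suppression is working too. New spots well above it would suggest extra initiation or reactivation of faint sites, so clear those roots and count primordia.

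Keep luciferin application, exposure and time of day identical, and move the mock plants too, since transfer itself briefly raises DR5. Give luciferin well before the baseline image, because accumulated enzyme makes the first signal misleadingly bright. To check the overnight rise, run a constitutive luciferase line alongside, or measure IAA19 and GH3.3 transcripts in roots about four hours after transfer. A similarly brighter constitutive line points to the assay, while higher transcripts support a real auxin response.

For suppression, score only root formed after transfer, and try 0.1, 0.3 and 1 µM to find a dose that preserves elongation. Report sites per day as well as per centimetre, since short roots inflate density. If the older root still confuses things, transfer at two or three days or germinate directly on a low dose.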